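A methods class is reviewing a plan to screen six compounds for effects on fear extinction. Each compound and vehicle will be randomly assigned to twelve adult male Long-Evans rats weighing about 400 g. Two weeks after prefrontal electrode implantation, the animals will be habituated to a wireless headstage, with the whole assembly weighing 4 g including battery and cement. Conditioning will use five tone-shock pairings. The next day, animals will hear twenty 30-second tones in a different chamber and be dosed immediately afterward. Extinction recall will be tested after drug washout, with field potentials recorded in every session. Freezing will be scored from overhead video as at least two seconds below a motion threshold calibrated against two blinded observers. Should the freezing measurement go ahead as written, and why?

My first worry is whether the headstage could make a rat look frozen by weighing it down. But 4 g divided by 400 g is 1% of body weight, the animals have two weeks to recover, and they are habituated to it. There is also no cable to restrain them or to swing about and register as movement while they freeze.

Next I wonder whether a compound could change stillness without changing fear. A sedative would mimic poor extinction recall, and a stimulant would mimic good recall. Here, though, dosing follows extinction training and recall follows washout, so neither session is scored with drug on board. Lingering illness is conceivable, but nothing stated suggests it, and the same video would show altered activity before the first tone.

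Could the software be counting the wrong thing? The two-second minimum excludes brief pauses, and calibration against two blinded observers ties the threshold to what people recognize as freezing. A rat resting late in twenty tones might still be counted, but that session precedes dosing, so with random assignment it should not favor any compound. Fear of the shock chamber could add immobility unrelated to the tone, which the change of chamber addresses.

I also ask whether real differences in fear could slip past the measure. Rats that dart rather than freeze would look unafraid, but freezing is the dominant response of adult males to ordinary tone-shock conditioning. Complete extinction could leave no room to see improvement, yet five pairings followed by a single twenty-tone session should usually leave intermediate freezing at recall, with room to move either way. Twelve rats per group could miss small effects across six comparisons, although that limits the screen's sensitivity rather than the validity of the scoring.

I would go ahead with the freezing measurement as written. I expect it to track conditioned fear and its extinction faithfully, and I am quite confident of that, because the light wireless assembly, dosing schedule and blinded calibration already cover the plausible artifacts.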